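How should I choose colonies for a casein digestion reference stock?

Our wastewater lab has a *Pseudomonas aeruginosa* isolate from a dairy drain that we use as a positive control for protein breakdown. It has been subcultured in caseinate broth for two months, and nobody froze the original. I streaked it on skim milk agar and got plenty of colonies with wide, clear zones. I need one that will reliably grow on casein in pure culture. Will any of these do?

Screen the clearing colonies for growth with N-acetyl-L-glutamate (NAG) as their only nitrogen source before you bank one. Make ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% NAG, patch fresh colonies beside known wild-type and rpoS strains, and incubate for 24 hours at 37°C. Treat faint growth as failure.

A clear zone mostly shows the endoprotease LasB. Living on casein also takes the secreted aminopeptidase PaAP, whose production requires RpoS. Repeated subculture on casein can favor rpoS mutants that let their neighbors supply it, sometimes reaching about a quarter of the culture. Their zones look normal, but they grow poorly on casein once purified. They usually fail on NAG.

Check your chosen positives too, since partial mutants can pass on agar. Start liquid NAG cultures at OD600 0.05 and, after 18 hours, keep those that grow as densely as wild type.

The NAG test was worked out in PAO1 and its mechanism is unknown, so revalidate it for your drain isolate. Sequence rpoS in a few passes and failures, and grow each alone on casein for 24 hours. Freeze one that grows well unaided.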